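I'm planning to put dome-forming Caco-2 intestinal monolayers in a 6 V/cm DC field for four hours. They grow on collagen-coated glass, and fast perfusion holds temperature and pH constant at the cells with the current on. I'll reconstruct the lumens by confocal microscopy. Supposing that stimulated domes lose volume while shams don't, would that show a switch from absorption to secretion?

Heating and pH drift are the usual objections, but your perfusion covers both. I'd look harder at the fact that you are stimulating a blister together with the sheet that seals its edge. If a treatment sets that sheet moving, the blister may empty whichever way its cells are pumping.

In kidney monolayers, a field drives collective migration and domes deflate, probably through mechanical failure at the rim. With migration stalled, they inflate, and transport appears to fill the lumen regardless of which cell surface faces it. For Caco-2 this is only a suspicion, but you could end up reporting secretion while fluid was being carried into the dome.

So first measure whether flat Caco-2 sheets travel at 6 V/cm. If they do, titrate the PI3K inhibitor LY294002 towards zero velocity. About 25 µM suits kidney cells, though yours may differ. Run field and sham with and without it, and include the neighbouring cells in each stack. Define "stationary" from sham motion before looking at volumes, then plot volume change against local speed. If migration is responsible, shrinkage should turn into swelling as speed falls. Call it secretion only if stationary domes still shrink and you have excluded leaks.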